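# Estimating population size and transmission rate from dated sequences

## Converged chains, wrong N and β

When an epidemic model is fitted to sequences, some parameters can be accurate while others are far off. On idealized simulated epidemics, the birth-death SIR (susceptible-infected-removed) model in BEAST2 v2.1.3 with default priors overestimates total host population size N about fivefold. It typically underestimates the per-pair transmission rate β about tenfold.

This happens even though replicate chains converge and removal and sampling rates are estimated comparatively well. Those usual signs of a good fit therefore do not justify reporting N and β at face value.

## Why the two are hard to separate

Early epidemic growth depends on the product βN, so a large population with slow transmission resembles a small one with fast transmission. Opposite errors partly cancel, and a plausible growth rate can hide two wrong estimates.

This trade-off likely contributes to the errors, although the reason for their direction is unknown. The priors are another possible cause, and may also explain why the method below does better.

## Estimate N and β from tree shape

Use approximate Bayesian computation with a tree-shape kernel (kernel-ABC), which favors parameters whose simulated trees resemble yours. On simulated data it recovers N and β much better than default BEAST2. The fix is partial: the two parameters still trade off, intervals can be wide, and removal and sampling estimates are less accurate. Each step is also far slower.

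Start from a rooted, time-scaled maximum-likelihood tree. At each Markov chain step, simulate ten trees and randomly prune them to your tip count. Ladderize every tree, divide its branch lengths by their mean, and average the normalized subset-tree kernel scores against your tree. Workable kernel settings are a decay of 0.35 and a branch-length tolerance of 2. Running about 10,000 steps with bounded uniform priors works, with the separate acceptance tolerance lowered gradually from 0.02 to 0.01.

## Check your BEAST2 setup

Results differ between labs, so check whether this bias affects you. Simulate several dated alignments resembling your data with known N and β, analyze them with your BEAST2 version and priors, and compare the estimates with the truth.

## Which estimates to report

The bias occurs in simulated trees of roughly 100 to 1,000 tips. The methods' median estimates differ in the same direction on real HIV sequences, but their accuracy on real data isn't established, nor is the behavior of other versions, priors or sampling designs.

By default, keep BEAST2 for removal and sampling rates, and estimate N and β with kernel-ABC, reporting their intervals.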